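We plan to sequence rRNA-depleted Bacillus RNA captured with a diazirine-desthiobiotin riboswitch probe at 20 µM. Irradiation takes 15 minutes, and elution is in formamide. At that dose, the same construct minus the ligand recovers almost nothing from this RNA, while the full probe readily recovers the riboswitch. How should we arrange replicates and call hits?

Ribosomal reads crowding out messages would be the usual concern, but your depletion covers that.

Your handle is attached during binding, and attachments can add contacts of their own. Preinstalled desthiobiotin can bury a target in sequencing despite good competition, probably because weak tag or linker contacts get crosslinked. That is why people click it on afterwards. However, this requires the tagged scaffold to capture appreciable RNA at the working dose, and yours doesn't.

Keep your probe at 20 µM. Run triplicates against the ligand-free construct, and begin with log₂ fold change above 0.5 and adjusted p below 0.05, since real enrichment may be modest. Then validate hits as usual by competition with free ligand.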